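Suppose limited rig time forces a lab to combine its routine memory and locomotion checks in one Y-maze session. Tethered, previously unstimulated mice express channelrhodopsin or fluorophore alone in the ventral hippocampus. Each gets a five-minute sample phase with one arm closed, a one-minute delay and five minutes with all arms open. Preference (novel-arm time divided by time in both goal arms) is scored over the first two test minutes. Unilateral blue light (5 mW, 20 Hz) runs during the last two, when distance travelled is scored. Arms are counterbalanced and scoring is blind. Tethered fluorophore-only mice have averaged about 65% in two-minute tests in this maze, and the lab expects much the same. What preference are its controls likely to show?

The preference depends on a mouse learning two arms during the sample phase, retaining that information for a minute, and then exploring the arm it hasn't visited. The question is whether adding the locomotion check disturbs any of those steps.

Blue light is the obvious candidate, because even a fluorophore-only mouse can see stray light or experience slight tissue warming. However, preference is scored from minute zero to minute two of the test, and the light runs from minute three to minute five. The score is complete a full minute before the first pulse. The mice are also previously unstimulated, so there is no earlier exposure to carry over.

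The longer test could matter if preference were averaged over all five minutes, since the novel arm becomes familiar and preference tends to drift towards 50%. But your scoring window matches the earlier two-minute tests, and a mouse cannot know that its session will continue afterwards.

The tether could restrict exploration, but the 65% benchmark came from tethered fluorophore-only mice in the same maze, so that effect is already included. Time in the start arm or centre enters neither part of your ratio, while counterbalancing and blind scoring deal with arm and observer biases.

Nothing added to the session reaches the behaviour being scored for memory. Your controls are likely to show about 65% preference, with ordinary sampling variation, and you can run the combined session as planned.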